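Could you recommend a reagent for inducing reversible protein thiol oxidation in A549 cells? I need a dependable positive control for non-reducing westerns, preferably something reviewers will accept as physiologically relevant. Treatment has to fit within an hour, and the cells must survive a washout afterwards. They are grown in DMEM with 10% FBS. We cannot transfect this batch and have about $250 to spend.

I would use diamide, starting at 500 µM for 15 minutes. It reliably produces reversible disulfides, and a short pulse is usually well tolerated. It is not a physiological oxidant, though, so run hydrogen peroxide alongside it for reviewers. Both reagents plus N-ethylmaleimide (NEM) should fit your budget.

A549 cells have mutant KEAP1 and high NRF2 activity, so they often need more oxidant than other lines. For the first experiment, I would do the following:

- Treat cells at 70 to 80% confluence in warm, serum-free, pyruvate-free DMEM, since pyruvate destroys peroxide. Keep the volume and cell number constant.
- Compare 250, 500 and 1,000 µM diamide for 15 minutes with 100, 250 and 500 µM freshly diluted peroxide for 5 to 10 minutes.
- Rinse with cold PBS containing 20 mM fresh NEM, then lyse with 50 mM NEM to prevent thiol exchange and oxidation during lysis.
- Run each sample with and without 50 mM DTT, leaving empty lanes between the sets because reductant diffuses.
- Wash parallel wells twice, return them to complete medium, and harvest at 30 and 120 minutes to show reversal. Check viability the next day and keep the lowest effective dose.

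If you have or can borrow an antibody, PRDX1 or PRDX3 makes a good readout, shifting from about 22 kDa to a dimer of roughly twice that size. High peroxide doses can hyperoxidize peroxiredoxins and return them to the monomer position, so a weaker dimer may mean too much oxidant. If untreated cells show mostly dimer, raise the NEM to 100 mM and incubate for ten minutes before lysis.

If reviewers want sustained peroxide exposure, try glucose oxidase at 5 to 20 mU/mL for 30 to 60 minutes. Avoid auranofin here, because its inhibition of thioredoxin reductase persists after washout.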